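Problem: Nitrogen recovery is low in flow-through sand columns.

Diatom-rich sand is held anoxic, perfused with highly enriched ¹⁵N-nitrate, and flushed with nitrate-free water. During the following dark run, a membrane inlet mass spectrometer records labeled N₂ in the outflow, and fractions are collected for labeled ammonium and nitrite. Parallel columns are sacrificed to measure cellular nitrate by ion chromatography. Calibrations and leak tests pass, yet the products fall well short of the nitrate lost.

Likely cause: The cells kept unlabeled nitrate through the pretreatment. Chromatography registers its consumption, but its products are not counted as tracer. This can make yields two to three times too low.

Remedy:

1. Sacrifice at least three columns immediately after flushing. Release cellular nitrate with freeze-thaw cycles and subtract the porewater contribution.
2. Determine labeled and total nitrate in the same extracts. Their ratio, labeled over total, is f.
3. Integrate each product's excess ¹⁵N over the outflow volume, adding any that accumulated in the column, including sorbed ammonium. Count excess ²⁹N₂ once and excess ³⁰N₂ twice.
4. Divide each amount by (f × total cellular nitrate lost), and add up the yields.

Verification: Products should emerge as the store falls, and their sum should not significantly exceed 100%. If cells can take up nitrate during the run, determine f repeatedly.

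If the run is over: Use frozen starting sand. If none exists, present yields based on the tracer's enrichment as lower bounds, alongside values for a plausible range of f. The deficit alone does not establish another pathway.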